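A little human plasma in the culture flask helps malaria parasites withstand fosmidomycin. The drug blocks their production of isoprenoid lipids, but they draw a substitute from the medium. Anyone measuring only growth would undervalue the blocked pathway.

Likewise, some drugs enlist two enzymes to dispose of a protein. A variant that enlists just one can be equally potent, probably because it builds up further inside cells and works that enzyme harder. In each example, one route covers for another.

**Exercise**

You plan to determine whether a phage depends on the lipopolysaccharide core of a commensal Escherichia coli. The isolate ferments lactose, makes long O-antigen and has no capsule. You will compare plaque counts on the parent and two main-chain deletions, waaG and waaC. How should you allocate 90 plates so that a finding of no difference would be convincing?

**Solution**

The comparison registers infection by any route, and replication cannot reveal whether one has replaced another. The core is the disabled pathway, while a surface protein could serve as the borrowed lipid or spare enzyme. Unlike those, however, the protein may become available only through your intervention. Both truncations strip away the O-antigen that shields it, so precise, equal counts could wrongly acquit the core. This switch is known for one Salmonella phage and needs checking here.

Spend plates on better strains before extra replicates. Identify the core type and choose a side-branch deletion expected to retain O-antigen, as ΔwaaB does in Typhimurium. Confirm retention on a gel. Add its complemented derivative and a ΔwaaL reference for the truncations. Six strains, three cultures each and five plates per culture will use your 90, so budget extra for cell-free controls. Divide each five between plating and adsorption, even for sensitive mutants, because normal plaque counts can conceal poor attachment.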